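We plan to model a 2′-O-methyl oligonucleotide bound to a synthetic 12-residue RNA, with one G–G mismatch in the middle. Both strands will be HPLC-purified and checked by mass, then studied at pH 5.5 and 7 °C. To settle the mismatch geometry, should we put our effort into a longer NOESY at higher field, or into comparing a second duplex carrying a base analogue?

Truncated synthesis products would be many people's concern, but your purification covers them. I'd focus on having like bases opposite each other, either of which could turn over. When molecules shuttle between conformations, line broadening can disguise a close contact as a distant one, and a stronger magnet can make it worse.

In ordinary duplexes, this can hide the syn guanine's H1′–H8 NOE. Your modified sugars could change the balance, so I only suspect the same here, but a longer NOESY might leave you wrongly confident of anti–anti.

Choose the second duplex, with N1-methylguanosine at the RNA strand's mismatch position. The hypothesis to test is a Hoogsteen pair exchanging between syn–anti and anti–syn, which accommodates weak NOEs and two upfield iminos, one bonded and one exposed. The methyl should pin the RNA guanine in syn, placing its C8 some 4 ppm downfield of anti values in a carbon–proton correlation spectrum. Overlay the two duplexes' imino spectra as well. Loss of the exposed imino, with little other movement, would support the model. Changes throughout would mean that the analogue may have created a different structure.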